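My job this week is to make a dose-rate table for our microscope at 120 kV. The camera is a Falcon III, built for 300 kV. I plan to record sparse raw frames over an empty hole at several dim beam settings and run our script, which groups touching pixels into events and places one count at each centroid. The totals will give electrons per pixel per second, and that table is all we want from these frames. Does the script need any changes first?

The voltage makes me pause. When a detector built for 300 kV runs at 120 kV, roughly a quarter of the events cover five or more pixels, and placing those at their centroids loses high-resolution information. If these frames were going into a reconstruction, I would give each pixel of a large N-pixel event 1/N of a count and keep centroids for the smaller events.

But what actually enters my table? It is only the number of events. An event placed at its centroid adds one count. An event shared over eight pixels adds eight eighths, which is also one count. Position drops out as soon as I sum the frame, so changing the placement rule would give me exactly the same dose rate.

For each beam setting, then, I will gain-correct and threshold the frames, group connected pixels, and divide the event total by the number of detector pixels and the exposure time. The frames need to stay sparse, as always, so that neighbouring electrons do not merge. I will run the script as it stands.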